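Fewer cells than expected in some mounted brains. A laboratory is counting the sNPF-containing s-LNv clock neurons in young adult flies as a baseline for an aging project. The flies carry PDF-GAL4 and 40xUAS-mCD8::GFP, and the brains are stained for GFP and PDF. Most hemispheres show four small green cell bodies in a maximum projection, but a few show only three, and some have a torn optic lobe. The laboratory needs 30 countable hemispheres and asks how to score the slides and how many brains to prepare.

Assessment: A shortfall can come from the driver when the expected number is borrowed from a peptide map. This happens with at least one sNPF-GAL4 line, which labels about zero s-LNvs and LNds in females and under 0.5 of each per hemisphere in males, although the peptide occurs in four and two. These flies, however, carry PDF-GAL4, which reliably labels the four PDF-positive s-LNvs. Four per hemisphere is the right expectation, and an occasional low count calls for ordinary checks of dissection and imaging.

Procedure:

1. Inspect each hemisphere for damage where the optic lobe meets the central brain. Exclude it if that region is torn, whatever its cell count.
2. Confirm that the stack covers the entire cluster. If a cell body touches the first or last section, image again over a greater depth.
3. Count through individual optical sections about one micrometer apart. Two cells lying one above the other merge in a projection, which commonly turns four into three.
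4. Separate the small cells from the large LNvs, which this driver also labels, by size and position. Use the existing PDF channel to settle doubtful outlines.
5. Keep any intact, fully imaged hemisphere in the data, even if it still shows three cells. Report the numbers of animals, hemispheres and cells, along with exclusions.
6. Divide the hemispheres required by twice the usable fraction to obtain the number of brains. If about three quarters are usable, 30 hemispheres require 20 brains. When comparing ages later, remember that two hemispheres from one fly are not independent animals.

Outcome: Counts should settle at or very near four. Continue with the present driver and reporter, and add extra brains only to cover handling losses. There is no need for a separate survey of labeling frequency.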